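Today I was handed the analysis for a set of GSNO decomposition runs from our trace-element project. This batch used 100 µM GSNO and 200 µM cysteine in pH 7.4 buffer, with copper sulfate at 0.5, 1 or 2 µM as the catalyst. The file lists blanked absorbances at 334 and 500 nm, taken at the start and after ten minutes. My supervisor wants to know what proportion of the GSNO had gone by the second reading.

My first thought is whether anything else could be absorbing by ten minutes. That happens when thiol reacts with selenite at about 10 µM and above: products build up, escape the A500 correction, and disguise complete decomposition. Such runs have to be judged from their spectra and lowest absorbance over time.

Here the catalyst is copper, so there is no source of those selenite products. The ordinary calculation will do. I will subtract A500 from A334, divide the decrease by the starting value, and label the result as the proportion lost at ten minutes.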